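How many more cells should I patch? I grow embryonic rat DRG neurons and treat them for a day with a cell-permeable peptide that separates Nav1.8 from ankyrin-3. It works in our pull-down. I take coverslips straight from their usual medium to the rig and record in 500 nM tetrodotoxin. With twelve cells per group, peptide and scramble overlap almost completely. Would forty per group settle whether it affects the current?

Best answer: More cells under those conditions probably won't help, because your neurons are resting. Breaking this interaction lowers conductance in sensitized or injured neurons. The likely reason is that protein kinase A sends additional Nav1.8 to the membrane, where ankyrin shields it from endocytosis. You haven't yet created the pool that the peptide acts on.

Keep your day of pretreatment, then give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C just before you patch. Treat scramble identically, and stagger the coverslips so that all are recorded within the same short window, since the stimulation may wear off.

The supporting literature is thin, so check that your own cultures respond. Compare stimulated and unstimulated scramble cells without tetrodotoxin, because total sodium conductance should roughly double and is easier to judge than the resistant component. Then restore the tetrodotoxin and compare the two stimulated groups. A working peptide might remove a third or so of the conductance. Until you have demonstrated sensitization, overlapping groups cannot tell you that it failed.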